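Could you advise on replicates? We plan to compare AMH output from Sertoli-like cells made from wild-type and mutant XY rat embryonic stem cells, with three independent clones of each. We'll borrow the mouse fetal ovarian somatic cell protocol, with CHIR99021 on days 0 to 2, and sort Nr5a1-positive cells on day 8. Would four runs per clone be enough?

Clonal quirks are the usual worry, but three independent clones per genotype give you a handle on those. I'm more concerned that your recipe was built for the opposite fate. A signal used to start differentiation may linger and sway later decisions, whatever the genotype. In mouse, this protocol makes even XY cells ovarian, possibly through the early WNT activation by CHIR99021. If rat cells follow suit, both groups will make little AMH, and no number of runs will reveal a Sertoli defect.

Run a pilot first. Mouse cells are redirected by adding the WNT inhibitor IWR1 at 20 μM on day 4, keeping BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, preferably in 10% KnockOut Serum Replacement. Leave BMP4 in despite its pro-ovarian role in embryos. This isn't established for rat, so compare wild-type cultures with and without IWR1 on day 8. If it transfers, Amh should rise and Foxl2 fall, and you can set your replicate number from the variation among treated cultures.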